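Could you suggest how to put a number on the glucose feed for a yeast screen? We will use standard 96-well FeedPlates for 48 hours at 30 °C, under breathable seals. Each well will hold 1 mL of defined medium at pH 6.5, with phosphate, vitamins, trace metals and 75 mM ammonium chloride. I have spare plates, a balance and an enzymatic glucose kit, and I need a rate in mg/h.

Since the yeast would eat the glucose, you need a separate cell-free run, and that means choosing a liquid to represent the culture. It is natural to copy only what the device's working principle says should matter. But a device soaking in a solution is exposed to all of its chemistry, and a simplified version can give a precise rate that never applies in the experiment.

These plates are driven by osmosis, which invites the use of a plain buffer matched for osmolality, pH and temperature. That would leave out your ammonium chloride, overstate the feed about twofold, and make every yield look about half its size.

Ammonium cuts the standard matrix's measurable glucose delivery roughly in half, with the full effect reached by about 20 mM. A reaction between ammonia and glucose within the silicone is a possible explanation. So fill your spare wells with 1 mL of the actual medium, nitrogen source included, and seal and shake them at 30 °C like the cultures. Harvest three separate wells at each of, say, 4, 12, 24, 36 and 48 hours, weighing to correct for evaporation. Fit glucose mass as m = v × t + m0. The intercept accounts for the initial burst, and the slope is your rate provided the cultures stay near pH 6.5, so buffer well and check, because ammonium uptake acidifies the medium and release rises at lower pH. Repeat this if you change plate type, because formulations differ, and one high-release silicone hardly responds to ammonium at all.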